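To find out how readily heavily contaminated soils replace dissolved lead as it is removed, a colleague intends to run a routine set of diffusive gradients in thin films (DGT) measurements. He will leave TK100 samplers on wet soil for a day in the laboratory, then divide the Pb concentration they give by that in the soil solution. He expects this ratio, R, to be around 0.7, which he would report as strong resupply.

The plan should start with Chelex. In such soils TK100 reads about three to ten times more Pb, so his 0.7 could be near 0.2 with Chelex, suggesting limited resupply. The likely reason is that TK100 releases protons, which free sorbed Pb, though differences between methods or runs could account for a threefold gap. Chelex is the best first choice, without being proven to give the true value.

He should incubate sieved soil at 100% water holding capacity for 24 hours, deploy triplicates for another 24, both at 24 °C, and calculate R as intended.

If he wants to interpret TK100 too, he must first put both samplers in a stirred, pH-buffered Pb standard and correct any calibration error. He should then pair them in his soil and measure pH at each face. A gap with acidification at TK100 favours Chelex, a gap without it leaves the cause open, and agreement permits either. No fixed divisor will do, because weak buffering may widen the gap.

My recommendation is to switch to Chelex before he begins.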